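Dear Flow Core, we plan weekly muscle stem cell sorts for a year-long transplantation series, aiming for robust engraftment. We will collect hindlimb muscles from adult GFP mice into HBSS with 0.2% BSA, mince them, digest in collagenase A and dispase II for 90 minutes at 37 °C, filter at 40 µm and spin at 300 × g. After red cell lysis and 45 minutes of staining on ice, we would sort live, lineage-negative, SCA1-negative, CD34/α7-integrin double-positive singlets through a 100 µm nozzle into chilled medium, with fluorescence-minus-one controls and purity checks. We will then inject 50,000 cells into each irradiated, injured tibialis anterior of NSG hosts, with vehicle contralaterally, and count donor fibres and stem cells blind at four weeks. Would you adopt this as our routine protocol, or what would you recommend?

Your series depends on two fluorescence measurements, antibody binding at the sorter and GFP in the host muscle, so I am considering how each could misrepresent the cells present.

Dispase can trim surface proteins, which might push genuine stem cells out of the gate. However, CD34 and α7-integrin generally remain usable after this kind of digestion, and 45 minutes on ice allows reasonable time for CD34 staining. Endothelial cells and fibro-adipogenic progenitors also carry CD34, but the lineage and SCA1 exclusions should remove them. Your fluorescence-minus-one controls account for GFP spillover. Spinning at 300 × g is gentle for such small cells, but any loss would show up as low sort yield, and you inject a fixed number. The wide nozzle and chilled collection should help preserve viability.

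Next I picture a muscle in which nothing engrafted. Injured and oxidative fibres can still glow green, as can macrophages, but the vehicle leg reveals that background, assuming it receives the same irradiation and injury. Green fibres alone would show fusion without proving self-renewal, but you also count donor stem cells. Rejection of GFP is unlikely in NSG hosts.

Could a cell pass every gate and still have lost potency? Yours spend 90 minutes in minced tissue at 37 °C, which resembles a severe injury, so stress signalling is plausible. Which pathways matter, and whether grafts suffer, can't be worked out from the protocol. Experimental results indicate that p38 and JNK switch on within 40 minutes of digestion, reducing survival and engraftment even in cells that are never cultured.

This happens while live cells are warm and being released, so a shorter digest alone does not avoid it, and cold staining comes too late. It is blunted when both kinases are already blocked. Fixing muscle before dissociation preserves the resting state, but you need living cells. Inhibitors would be wrong for studying the stress response itself, whereas they suit your aim, though the engraftment evidence is still thin.

I would make two changes. Include 10 µM SB202190 and 2.5 µM SP600125 from mincing through sort collection, with one-tenth strength in harvest buffer and washes. Also digest in two 20-minute rounds, moving released cells to ice after the first and giving the fragments fresh enzymes.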